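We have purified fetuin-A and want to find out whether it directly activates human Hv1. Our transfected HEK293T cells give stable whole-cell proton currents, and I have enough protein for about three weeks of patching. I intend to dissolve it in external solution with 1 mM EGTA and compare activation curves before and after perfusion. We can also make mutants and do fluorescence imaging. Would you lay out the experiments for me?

Putting EGTA in every solution is the customary defense against trace zinc, but it could erase the effect you are seeking. In HEK293T cells, expect the chelator itself to bring activation down by about 40 mV. Even albumin can add nothing from that starting point. I would proceed as follows.

1. Prepare a bath of 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, omitting chelators and added divalent ions. This choice matters most. For pipettes, use 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5.

2. Put 1 mM EGTA in a separate aliquot. Before spending much protein, record bath alone, fetuin-A, EGTA and fetuin-A plus EGTA, with the pH matched. Use 500 µM albumin in plain bath as your positive control.

3. From a holding potential of −60 mV, deliver 1.5 s steps up to +60 mV, one every 10 s. Convert current to conductance with G = I/(V − Vrev), where Vrev is the reversal potential. Fit G = Gmax/[1 + exp(−zF(V − V½)/RT)] and compare the midpoints, V½.

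4. If fetuin-A shifts the curve, repeat on H140A. This mutant holds zinc about 30-fold more weakly, so a full response makes zinc scavenging a poor explanation.

5. Look for a specific contact through S3–S4 loop mutations and loop swaps with an insensitive homolog. Changes at H193 are ambiguous because that residue is also a zinc ligand.

6. Measure association by FRET or single-molecule colocalization, with an unrelated protein of similar mass as the negative control. Binding can remain even when EGTA hides the electrical response.

Claim direct action only if the mutants and imaging support it. The mechanism of the chelator shift is still unknown, so metal removal may play a part even then.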